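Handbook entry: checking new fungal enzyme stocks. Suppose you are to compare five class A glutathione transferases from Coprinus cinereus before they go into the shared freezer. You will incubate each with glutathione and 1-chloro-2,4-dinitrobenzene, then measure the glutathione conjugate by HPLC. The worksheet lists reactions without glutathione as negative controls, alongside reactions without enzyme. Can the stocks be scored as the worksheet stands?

Use the worksheet as written, and keep the glutathione-free reactions as negatives. Such controls mislead when these enzymes are tested on 4-methylumbelliferyl acetate. They slowly cleave that ester without glutathione, while 5 mM glutathione accelerates some isoforms and leaves others undetectable, so both conditions must be scored against their own blanks. Your measurement, however, is of a glutathione adduct, which cannot form when glutathione is absent.

1. Run each enzyme with both substrates for the same short time, so that product formation stays linear and the stocks can be compared.
2. Run both substrates without enzyme, because some conjugate forms spontaneously.
3. Run each enzyme without glutathione. This confirms that nothing else in the preparation gives a peak where the conjugate elutes.
4. Subtract the enzyme-free amount of conjugate from that in the complete reaction, then divide by the time and the amount of protein. This gives the specific activity due to the enzyme.
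5. Label each stock with that value, since the complete reaction answers the question being asked.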